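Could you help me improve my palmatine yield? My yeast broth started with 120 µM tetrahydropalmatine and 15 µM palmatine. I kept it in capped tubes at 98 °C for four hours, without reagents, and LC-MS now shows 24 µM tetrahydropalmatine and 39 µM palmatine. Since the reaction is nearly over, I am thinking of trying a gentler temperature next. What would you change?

You consumed 96 µM but gained only 24 µM. Much of that gap is probably partly oxidized material still becoming palmatine, so stay at 98 °C and heat longer. Reaching 36 hours can roughly quadruple the product formed. Sample replicate tubes with matching headspace at 12, 24, 36 and 48 hours, stopping once palmatine is level within replicate error. Your net yield is (final palmatine − 15)/120, using µM. Broths range from about a third to 80%, so measure yours, and call nothing lost before the plateau.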